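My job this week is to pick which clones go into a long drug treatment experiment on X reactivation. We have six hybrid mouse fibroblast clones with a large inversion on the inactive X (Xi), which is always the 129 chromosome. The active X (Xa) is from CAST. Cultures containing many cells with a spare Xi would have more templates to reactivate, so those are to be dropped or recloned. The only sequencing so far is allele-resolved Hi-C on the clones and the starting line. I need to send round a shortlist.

The shortlist depends on a trustworthy Xi/Xa ratio, and the choice that matters most is which pairs I count. I'll use only those that connect different chromosomes.

Total coverage is tempting, but within-chromosome contacts make the Xi look more plentiful than it is. A ratio of 1.2 would read as a spare Xi in a fifth of cells, and the artifact alone can be about that large. It can also be stronger in a refolded clone than in the starting line, so expressing everything relative to that line wouldn't rescue me. Nor would autosomal scaling, since the effect is specific to the X. I might throw away the very clones whose inversions changed folding most.

I'll start with deduplicated pairs having mapping quality of at least 30 on each side, select the interchromosomal ones, and remove those linking the 129 X to the CAST X. Each end gets its allele from its own SNPs, because chromosomes from either parent can touch. Next I'll examine 129/CAST for each autosome and exclude evident outliers. For every library, I'll then calculate:

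Xi/Xa = (129 ends on X / CAST ends on X) / (129 ends on retained autosomes / CAST ends on retained autosomes).

Clones near 1, within the range of their own equally scaled autosomes, make the shortlist. Those clearly heading toward 2 suggest Xi gain and get held back. So do low ones, since Xa gain gives about 0.5 and complete Xi loss about 0.

For diagnosis, I'll also calculate the ratio from all pairs, within-chromosome pairs, and within-chromosome pairs separated by at least 20 kb. A clone that is high only in those versions stays on the list.

I'll call the selection provisional. This approach has limited validation, could be affected by chromosome position or compaction, and may miss a small abnormal subpopulation. Before treatment starts, the finalists should have X-paint FISH for absolute counts, Xist RNA FISH for inactivation, and ideally an allelic check on genomic DNA.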